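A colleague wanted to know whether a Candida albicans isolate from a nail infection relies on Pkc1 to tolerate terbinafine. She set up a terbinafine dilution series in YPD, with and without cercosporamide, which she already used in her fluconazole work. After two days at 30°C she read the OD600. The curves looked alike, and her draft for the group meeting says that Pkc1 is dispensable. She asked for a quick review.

The experiment needs repeating with staurosporine before that claim is made. Although cercosporamide is more selective, it can give a false negative with terbinafine, a drug to which genetic impairment of Pkc1 makes cells hypersensitive. It reportedly even protects hypersensitive mutants, perhaps through an inactivating interaction, though that is unproven. Her fluconazole experience offers no assurance, because compatibility can differ between two drugs that both block ergosterol synthesis.

She should titrate staurosporine alone in twofold steps from about 5 to 1,000 ng/mL and keep the highest dose allowing about 90% of normal growth. She can then rerun terbinafine with and without that dose, including concentrations that alone inhibit growth by less than half. After 48 hours at 30°C, she should divide each blank-corrected OD600 by its matching terbinafine-free control and compare the lowest concentrations giving 80% inhibition.

A drop would support Pkc1 involvement, pending genetic confirmation, since staurosporine inhibits many kinases. Another negative would need checks that the inhibitor enhances micafungin and does not improve growth at inhibitory terbinafine concentrations.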